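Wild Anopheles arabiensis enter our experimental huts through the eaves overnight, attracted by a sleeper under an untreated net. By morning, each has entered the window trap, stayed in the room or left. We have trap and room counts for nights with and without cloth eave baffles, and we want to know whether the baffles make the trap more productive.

Suppose E mosquitoes enter, a fraction p are trapped and a fraction q are found in the room. The expected counts are T = Ep and R = Eq, so the trap's share is T/(T+R) = p/(p+q). E cancels, which means the share cannot reveal how many were caught.

Now let baffles multiply T by a and R by b. The share's odds, T/R, are multiplied by a/b. Setting a = 1 and b = 0.4 takes an even split to roughly 70% with no additional capture. A higher p can simply be offset by a lower E.

We must therefore estimate a and b separately, along with the ratio of totals, using confidence intervals and terms for hut, sleeper and date. When a exceeds one and the total is maintained, diversion is plausible. When a is at most one and b is smaller, the emptier room explains the rise. Because E is unobserved, restricted entry remains only a possibility.

The algebra is exact, but field findings disagree, so check a and b at your own site.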